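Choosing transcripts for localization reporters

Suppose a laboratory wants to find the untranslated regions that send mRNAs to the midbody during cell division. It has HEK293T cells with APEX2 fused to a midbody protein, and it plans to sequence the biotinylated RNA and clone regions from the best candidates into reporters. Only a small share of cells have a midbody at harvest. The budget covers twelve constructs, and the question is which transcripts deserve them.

The reporters can be no better than the candidate list. With so little target material, the traditional 0.5 mM probe recovers few molecules, and sampling noise distorts the ranking. Biotin-aniline at 5 mM improves recovery without evident spreading of the label. Biotin-phenol at that concentration adds off-target transcripts, which would waste constructs.

Cells receive 5 mM biotin-aniline for 30 minutes at 37°C, an exposure they tolerate well. The toxic step, reaction with 1 mM peroxide, lasts just 10 seconds. After three washes in 10 mM ascorbate, 10 mM azide and 5 mM Trolox, RNA is promptly extracted, treated with DNase and captured on streptavidin. Since dose evidence covers few compartments, an RT-qPCR pilot should confirm that 5 mM outperforms 0.5 mM while preserving the ratio of target to nuclear RNA recovery.

The midbody is open to the cytosol, so enrichment over a no-peroxide sample can largely reflect bystanders. Rank candidates against identically labeled cytosolic APEX2, derive a threshold from an ROC curve of known positives and negatives, and clone only those confirmed by single-molecule FISH.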